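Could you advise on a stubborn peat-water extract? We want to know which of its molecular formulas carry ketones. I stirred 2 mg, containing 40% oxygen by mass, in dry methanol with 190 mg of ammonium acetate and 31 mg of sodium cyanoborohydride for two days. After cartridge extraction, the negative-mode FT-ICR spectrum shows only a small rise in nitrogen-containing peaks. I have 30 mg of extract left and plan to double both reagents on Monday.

Try less reagent first. Your sample contains 2 × 0.40 / 16 = 0.05 mmol of oxygen, so you used about 50 equivalents of ammonium and 10 of hydride. Labeling peaks at an intermediate dose, and yours can give about half the best nitrogen signal, much like an underdose. The cause is unknown and the evidence covers one material, so find your own optimum.

1. Prepare replicate 2 mg portions at 0/0, 2/0.4, 10/2 and 50/10 ammonium/hydride equivalents. For you, 10/2 means 38.5 mg and 6.3 mg.
2. Use 1 mL of anhydrous methanol under argon, adding the hydride 30 minutes after the ammonium. Stir for 48 hours at room temperature.
3. Evaporate, redissolve at pH 2 in a fume hood because hydrogen cyanide can evolve, and extract.
4. Choose the dose where nitrogen-containing signal and extracted nitrogen both peak, then search for gains of 1.0316 Da per ketone against the controls.

If you need more conversion, stir for a week and accept lower carbon recovery. Either way, report an approximate lower bound.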